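Dear colleague,

Knocking out the chaperone COSMC is meant to rid human cells of a sugar structure called Core 1. Yet weak staining can survive a perfect knockout, probably because a related chaperone, COSMC2, does a little of the work. Repeating the edit would achieve nothing. A function can outlive the gene supposedly essential to it.

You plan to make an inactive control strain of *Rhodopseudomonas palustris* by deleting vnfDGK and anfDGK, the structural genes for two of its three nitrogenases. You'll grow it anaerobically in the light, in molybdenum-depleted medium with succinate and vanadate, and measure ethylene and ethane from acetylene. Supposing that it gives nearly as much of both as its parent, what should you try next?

You would be judging a deletion by a product that a surviving relative might also make, and any such backup makes a clean deletion look unsuccessful. Your deleted enzymes correspond to COSMC, and NifDK, the molybdenum nitrogenase protein, may be your COSMC2. You could lose months rebuilding a correct strain.

Unlike the chaperone's backup, yours needn't be feeble. In molybdenum-depleted medium with vanadate, the equivalent *Azotobacter vinelandii* mutant can match its parent's ethylene and 0.6% ethane. It accumulates NifDK, plausibly fitted with vanadium cofactor. Even strong activity with ethane therefore doesn't prove that alternative nitrogenase proteins remain.

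For your organism I can only suspect this. Confirm both deletions by PCR, blot for NifDK and the Vnf subunits, and measure cellular molybdenum by ICP-MS. As a rough guide, each pmol supports 0.2 nmol ethylene/min. Include a culture without vanadium to test dependence on that metal. Then delete nifDK, both alone and in your double mutant, maintaining the strains on ammonium. If NifDK is responsible, the triple mutant should fall to the cell-free blank, and can become your control.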